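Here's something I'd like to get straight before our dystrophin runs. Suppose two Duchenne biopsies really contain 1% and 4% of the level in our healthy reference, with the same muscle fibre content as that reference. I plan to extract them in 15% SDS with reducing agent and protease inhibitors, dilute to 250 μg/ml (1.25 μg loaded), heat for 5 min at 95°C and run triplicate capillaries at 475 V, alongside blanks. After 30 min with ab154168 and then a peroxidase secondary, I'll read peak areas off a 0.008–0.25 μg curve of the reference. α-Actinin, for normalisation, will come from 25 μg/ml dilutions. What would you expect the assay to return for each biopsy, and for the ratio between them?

I'll start with where the samples land. At 1.25 μg loaded, the 1% biopsy contains as much dystrophin as 0.0125 μg of reference, and the 4% biopsy as much as 0.05 μg. Both lie inside the 0.008–0.25 μg curve, although the lower one is near the bottom.

The curve is made from dilute healthy muscle, so I'm relying on dystrophin behaving similarly amid much more total protein. Could that extra protein impair separation or capture, or raise the baseline? A concentration of 250 μg/ml is modest for a capillary Western, and dystrophin runs above myosin heavy chain and well above actin, the main competitors for the wall. A proportional loss would also largely cancel between equally loaded biopsies. Added background matters more: a signal equivalent to 0.5% of normal would turn fourfold into threefold. But it would need to be antibody-reactive material at dystrophin's position that survives baseline subtraction, and I see no particular reason to expect that much. Short isoforms recognised by this C-terminal antibody, such as Dp71, run far away.

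I also wonder about the 15% SDS, but muscle extracts at several mg/ml are diluted roughly tenfold or more before running, so I would not expect it to dominate. Duchenne muscle often differs from healthy muscle through fat and fibrosis, but fibre content is matched here. The α-actinin dilution loads 0.125 μg and should give a correction near one, once its tenfold dilution is accounted for.

I therefore expect about 0.0125 and 0.05 μg of reference equivalent, which, divided by the 1.25 μg loaded, gives about 1% and 4% of healthy, with a ratio near four. The 1% value will be the less precise and will contribute most of the uncertainty in that ratio.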